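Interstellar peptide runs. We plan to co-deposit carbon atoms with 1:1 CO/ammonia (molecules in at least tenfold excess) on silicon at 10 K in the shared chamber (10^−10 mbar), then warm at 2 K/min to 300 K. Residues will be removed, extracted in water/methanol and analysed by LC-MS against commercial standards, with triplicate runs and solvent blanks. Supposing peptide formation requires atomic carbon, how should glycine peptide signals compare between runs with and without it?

At 10 K, carbon atoms can react with ammonia and CO to give precursors such as aminoketene, which can link into glycine chains as the ice warms. If that carbon is essential, a CO/ammonia ice alone should largely sublime and leave no newly made peptide.

Glycine is a common contaminant, so could fingerprints or old residues in a shared chamber mimic the product? To do so, they would have to turn up consistently in the carbon runs and not in the others. Both sets share the chamber, gases, substrate handling and extraction, so that background should appear in both, and a stray fingerprint is unlikely to follow the carbon through three replicates. Skin protein would also bring a mixture of amino acids, rather than a series of pure glycine oligomers. Contamination may raise the baseline, but it should not create the difference.

Runs with atomic carbon should therefore show reproducible glycine peptide peaks matching the standards in mass and retention time, probably weakening with chain length, while runs without it should be at or near blank levels.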